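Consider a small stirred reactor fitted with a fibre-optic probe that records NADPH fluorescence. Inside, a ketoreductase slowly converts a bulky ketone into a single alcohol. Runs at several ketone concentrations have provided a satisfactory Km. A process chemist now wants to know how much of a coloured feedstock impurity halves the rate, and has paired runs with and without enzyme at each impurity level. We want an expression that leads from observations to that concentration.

Let c be the fluorescence per unit of NADPH. It is positive, and it shrinks when the impurity absorbs or quenches light. With enzymatic rate v and background signal loss d₁, the reactor loses signal at

R = cv + d₁.

The enzyme-free run loses signal at B = d₂. Backgrounds never match exactly, so subtraction leaves

R − B = cv + (d₁ − d₂).

During the Km runs, cv was large enough to dominate. Subsaturating ketone and inhibition now lower v, while dimming lowers c. Once cv is smaller than the mismatch, the blank can fall faster than the reaction. Even perfect calibration at each impurity level gives only

(R − B)/c = v + (d₁ − d₂)/c.

A negative estimate therefore remains negative, and a mismatch of the opposite sign inflates activity. Extra enzyme raises v, but distorts the IC50 as their concentrations converge.

Product obeys a better equation. It starts at essentially zero, so [P] = vt during the linear phase, with no optical term. This leads to the procedure.

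1. Run triplicates across impurity levels, with ketone a little below Km. Include solvent-matched controls and enzyme-free mixtures containing impurity.
2. Withdraw samples into cold acetonitrile at one time t, shown by a pilot to lie in the linear phase.
3. Add internal standard, clear the protein, and extract for GC-MS, derivatising if necessary.
4. Resolve alcohol from ketone. Convert area ratios to [P] with a 1/x-weighted curve of authentic alcohol, accepting signal-to-noise ratios of 10 or more.
5. Confirm that blanks have no alcohol, and calculate v = [P]/t.
6. Fit v/v₀ = 1/[1 + ([I]/IC50)^h], where v₀ is the uninhibited rate and h the slope factor.

The algebra is general, but experimental support is limited. Log the probe while sampling to learn whether cv clearly exceeds the background in your reactor.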